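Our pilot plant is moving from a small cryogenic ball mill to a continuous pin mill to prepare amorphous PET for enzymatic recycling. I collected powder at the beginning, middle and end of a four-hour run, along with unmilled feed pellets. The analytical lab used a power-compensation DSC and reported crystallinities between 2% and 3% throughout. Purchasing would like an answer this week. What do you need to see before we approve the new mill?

Approve the mill only if its powder matches the feed in mobile and rigid amorphous content as well as crystallinity. Grinding can immobilize amorphous chains without crystallizing them, probably through frictional heating. That can cost you substantial conversion while the reported crystallinity looks fine.

Ask for triplicate first-heating scans of the feed and each time point, calibrated for heat capacity. A second heating is unsuitable because melting erases the milling history. Have the lab extend the baselines on either side of the glass transition to its midpoint and report the step height, ΔCp. Only mobile chains contribute, so their fraction is ΔCp divided by 0.405 J/(g·K). The rigid fraction is one minus the mobile and crystalline fractions.

Fail any sample whose mobile fraction falls and rigid fraction rises beyond uncertainty, remembering that an error of 0.02 J/(g·K) represents five percentage points. If one fails, pre-freeze the feed, improve cooling and repeat.

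Evidence on the size of the conversion penalty is thin, and DSC can miss surface-only damage. Confirm your decision by hydrolyzing the same sieve fraction from both mills.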